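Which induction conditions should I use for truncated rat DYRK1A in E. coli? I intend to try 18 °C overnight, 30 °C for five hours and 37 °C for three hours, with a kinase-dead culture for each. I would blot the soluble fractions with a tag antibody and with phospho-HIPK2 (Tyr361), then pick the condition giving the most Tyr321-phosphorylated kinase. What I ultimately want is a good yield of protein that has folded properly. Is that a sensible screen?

A band that is present in wild type and missing from kinase-dead protein shows autophosphorylation without telling you where, because the dead enzyme loses every site. Indeed, this antibody still detects truncated rat DYRK1A-Y321F expressed in bacteria at 37 °C, even though position 321 cannot be phosphorylated. That is the temperature at which the effect is known, and you shouldn't assume cooler cultures make the antibody specific.

Your screen still works, since autophosphorylation on any tyrosine shows that the kinase folded into an active form. For each condition, judge soluble yield from the tag blot, then compare equal amounts of wild-type and dead protein with the phospho antibody. Call that readout "tyrosine autophosphorylation".

Should you need to say Tyr321, first express Y321F under the same conditions and run it with the other two at matched loading. Anything above the dead lane means the antibody should be treated as not site-specific, while loss of signal supports specificity only if Y321F keeps autophosphorylating elsewhere.

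For your prep, choose the induction that combines good soluble yield with a clear activity-dependent band.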